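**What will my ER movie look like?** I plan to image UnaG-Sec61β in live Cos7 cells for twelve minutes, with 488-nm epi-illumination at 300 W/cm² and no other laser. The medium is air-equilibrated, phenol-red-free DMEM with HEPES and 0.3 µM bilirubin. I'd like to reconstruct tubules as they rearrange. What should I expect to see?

**Best answer.** The usual fear in live localization work is damage from ultraviolet activation, but you're using only 488 nm.

What matters is that strong light will fall for minutes on an oxygen-rich sample, with a label that goes dark by oxidation. That combination ends each flash early, and probably also generates reactive species that injure the cell. Here the bound bilirubin will last only about 30 ms, so many molecules will be too dim to detect. Prolonged exposure also freezes the movement of unprotected cells, and bilirubin alone may not prevent this. Expect patchy tubules that may stop rearranging, which you could mistake for a stable network in an intact-looking cell.

Scavenge the oxygen, even though the cells are alive. With bilirubin present, UnaG blinks for over 15 minutes, switches off about fivefold more slowly, and yields more photons per event. Cos7 cells in this medium survive more than three hours after up to 15 minutes at your intensity, although survival doesn't establish normal physiology.

Bring your DMEM to 75 mM HEPES, pH 8, and 2% glucose. Immediately before the movie, add 560 µg/mL glucose oxidase and 400 µg/mL catalase along with the 0.3 µM bilirubin, and afterwards compare movement with that in unilluminated cells.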